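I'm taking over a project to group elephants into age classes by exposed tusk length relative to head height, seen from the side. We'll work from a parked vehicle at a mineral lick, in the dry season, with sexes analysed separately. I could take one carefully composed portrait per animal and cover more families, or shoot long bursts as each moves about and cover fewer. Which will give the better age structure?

The two lengths in my ratio run in different directions, so a rotation can alter one and spare the other. Whichever swings out of the picture plane will be recorded short. A small swing is nearly invisible in an isolated image, and adding subjects just repeats the mistake.

If an elephant turns so that her tusk points a little toward me, her head stays as tall while the tusk shrinks. Tusks also splay, so a perfect profile of the head needn't be square to the tusk. I suspect that portraits would leave me with too many young animals, although geometry can't tell me how many would cross our class boundaries.

I'll take the bursts, because careful composition is no guarantee against foreshortening. I'll follow each animal for a minute or so, compare the frames, and measure the one where the tusk lies most directly across my view. For a subsample, I'll also score the first portrait I would have settled for, and calculate the share reassigned and the mean signed change by class. If I'm right, the selected frames should give older ages. I'll pool any classes that trade many animals, and report single-image ages as probably underestimated.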